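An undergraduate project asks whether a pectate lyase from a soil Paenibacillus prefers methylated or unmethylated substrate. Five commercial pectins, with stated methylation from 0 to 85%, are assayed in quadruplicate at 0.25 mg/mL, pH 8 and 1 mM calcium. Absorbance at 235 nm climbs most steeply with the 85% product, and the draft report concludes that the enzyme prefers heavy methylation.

Question 1: What else could explain the fastest product?

It may be fragmented. Chain length can outweigh methylation as a predictor, so measure it by size-exclusion chromatography.

Question 2: How can the two be separated?

Compare equally sized pectins, or test about fifteen and model rate using size, measured methylation and methylation squared together.

Question 3: Would another concentration give the same preference?

It might erase or invert it, since Km often responds to methylation more than Vmax does. Fit v = Vmax·S/(Km + S) across 0.01–2 mg/mL on size-matched substrates, then compare Km and Vmax/Km.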